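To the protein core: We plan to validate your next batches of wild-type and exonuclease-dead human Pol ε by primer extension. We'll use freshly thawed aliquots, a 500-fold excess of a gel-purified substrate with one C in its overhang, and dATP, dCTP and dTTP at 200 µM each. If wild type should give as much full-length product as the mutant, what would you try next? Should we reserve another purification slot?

Your acceptance test infers that a repair activity is present from the fate of errors at one base. Wherever a test is that narrow, a null result has two readings: the activity is missing, or it does little about those particular errors. Making more protein helps only with the first.

The second is plausible here. In a mix like yours, sound wild-type Pol ε can bypass C about as often as the dead enzyme, predominantly by inserting A. That A may escape the exonuclease, but this remains a proposal. You could thus reject a good batch and get the same result from its replacement. Other laboratories have had mixed outcomes, so please verify which reading applies.

Before booking a slot, give both proteins a mismatched primer with no dNTPs. Wild type should shorten it, and the mutant should not. Repeat the extension with independent nucleotide and template batches too, in case of contamination. Most importantly, move the validation from C to a single template A, G or T, leaving out dTTP, dCTP or dATP as appropriate. Keep your 200 µM concentrations and DNA excess, and match the proteins by polymerase activity. On those templates, a good wild-type batch should give clearly less bypass than the mutant.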